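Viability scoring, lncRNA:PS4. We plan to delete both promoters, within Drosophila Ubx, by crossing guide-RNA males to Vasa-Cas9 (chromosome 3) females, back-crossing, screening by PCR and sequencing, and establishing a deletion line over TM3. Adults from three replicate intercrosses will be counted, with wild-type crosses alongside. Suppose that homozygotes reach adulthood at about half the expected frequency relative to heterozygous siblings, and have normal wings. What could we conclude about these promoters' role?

Let's follow what each tool leaves behind. Cas9 makes our deletion, but may also cut elsewhere. TM3 preserves the deletion, but by suppressing recombination it also preserves the rest of that chromosome, including old recessive mutations and possibly the Vasa-Cas9 insertion. Our intercross makes all of this homozygous together.

Could that halve survival? It easily could, because chromosome 3 holds roughly two-fifths of the genes, and making a single copy homozygous often reduces viability. A brief back-cross removes little near Ubx, and local sequencing misses distant lesions. Our three replicates share the chromosome, while the wild-type crosses lack it.

TM3 also normally carries a weak Ubx allele, so our heterozygotes are imperfect controls, although any harm to them would mask the deficit. Finally, the deleted DNA might regulate Ubx independently of the lncRNA. Normal wings cannot exclude that, since halteres are the more informative structure.

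We can conclude that homozygotes for this chromosome have about half the expected viability and that the promoters are not essential for reaching adulthood. We cannot yet attribute the deficit to them. We should test the deletion over an unrelated deficiency spanning the region, alongside the unedited parental chromosome, and over an independently made deletion from another background. Restored survival would point to a linked mutation, while a persistent deficit would implicate the deleted DNA.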